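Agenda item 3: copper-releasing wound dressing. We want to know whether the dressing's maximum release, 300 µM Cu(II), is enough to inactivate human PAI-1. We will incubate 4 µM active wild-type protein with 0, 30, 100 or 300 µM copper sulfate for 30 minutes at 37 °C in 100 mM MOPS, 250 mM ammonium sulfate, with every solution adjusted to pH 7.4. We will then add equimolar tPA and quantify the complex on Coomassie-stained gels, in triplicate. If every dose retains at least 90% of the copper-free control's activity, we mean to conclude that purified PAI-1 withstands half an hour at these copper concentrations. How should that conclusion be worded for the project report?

Start by comparing the amounts in the tube. The top dose supplies 75 copper ions per PAI-1 molecule, so the protein cannot use up the metal. MOPS binds copper poorly, and adjusting every solution to pH 7.4 removes the worry that copper sulfate will acidify the sample.

The largest pool, though, is the salt, which supplies 500 mM ammonium. At this pH and temperature, roughly 2 to 3% of that is ammonia, or about 10 to 15 mM. Ammonia binds copper, and here it outnumbers the top dose about fortyfold. Its four successive binding constants are roughly 10,000, 3,000, 800 and 100 per molar, which together leave only about one copper ion in 100,000 uncomplexed. Adding 300 µM therefore gives free copper in the nanomolar range.

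That does not guarantee that the protein is protected, because a tight binding site could still take copper from ammonia. A weaker site, however, would stay mostly empty, although it might fill beside a dressing. Wound fluid has its own copper binders, such as albumin, but there is no reason to assume they match this buffer. Lost activity would thus be informative, while retained activity would say much less.

The remaining concerns are smaller. PAI-1 spontaneously becomes latent with a half-life of one to two hours, so perhaps a fifth will be lost during incubation, but the matched control accounts for that. Equimolar tPA is enough to capture the surviving inhibitor, and micromolar complex is easily seen with Coomassie. Triplicate gels can reveal any substantial loss.

If the criterion is met, write: "Purified PAI-1 retained at least 90% of control tPA-complexing activity after 30 minutes at 37 °C with up to 300 µM total copper in 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4. Ammonia in this buffer is calculated to lower free copper to nanomolar levels, so inactivation by the dressing remains possible." I am confident of the strong binding, though the free concentration is approximate.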